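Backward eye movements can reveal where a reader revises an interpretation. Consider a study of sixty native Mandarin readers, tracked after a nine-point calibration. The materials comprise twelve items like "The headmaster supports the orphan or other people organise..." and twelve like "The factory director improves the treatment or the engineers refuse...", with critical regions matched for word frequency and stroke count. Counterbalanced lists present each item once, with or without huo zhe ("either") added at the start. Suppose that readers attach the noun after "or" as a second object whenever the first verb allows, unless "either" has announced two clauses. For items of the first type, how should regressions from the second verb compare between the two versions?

The nouns on either side of "or" could prime each other, and "orphan" and "other people" may be closer in meaning than "treatment" and "engineers". That could affect a comparison between the two sentence sets. Here, however, each item is compared with itself. The same nouns appear in the same order with and without huo zhe, so any priming is shared by both versions and cannot account for a difference between them.

Without "either", "supports" readily accepts "other people" as a second object, so readers build "supports the orphan or other people". They then reach "organise", which needs a subject, and must detach "other people" from the first verb to begin a new clause. That repair often sends the eyes back to the noun or the conjunction. With "either" at the start, readers already expect a second clause and take "other people" as its subject, so "organise" fits on arrival.

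Regressions from the second verb should therefore be more frequent without "either", and fall towards the ordinary background rate when it is present.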